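Dear student,

Normal B cells can divide more slowly just because they share a mouse with more competitive mutant cells, possibly through losing help from T cells. Anyone who treats those normal cells as a fixed baseline will credit the mutants with more of a gain than they made.

Microscopists have a related trouble with Fura-2, a dye that reports calcium as one fluorescence signal over another. If the lower signal fades faster, the ratio creeps upward, and a cell seems slow to recover from stimulation. Each built-in control has moved, and the combined number doesn't reveal it.

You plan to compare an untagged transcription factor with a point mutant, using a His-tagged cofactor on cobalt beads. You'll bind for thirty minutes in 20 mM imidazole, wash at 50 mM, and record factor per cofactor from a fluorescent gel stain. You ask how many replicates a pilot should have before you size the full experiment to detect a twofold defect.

Your score also leans on an internal control, and repetition won't average out a systematic change in it. The cofactor band corresponds to the normal B cells, or to the dye's lower signal. With washes this stringent, bait recovery can climb when prey binds, for reasons not established. If yours climbs, wild type is marked down most. A twofold difference in factor, with a 1.5-fold difference in cofactor, would appear as about 1.3-fold, and you might dismiss a real defect with pleasingly small error bars.

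Three independent runs make a reasonable pilot, provided that they test the denominator. Include cofactor alone, both factors at several doses with a fixed cofactor input, and every dose without cofactor. Convert bands to pmol using same-gel standards and plot cofactor recovery by itself. Unless it stays at the cofactor-only level, drop the division, compare background-subtracted factor at matched doses, and use the scatter of those values to choose your final number of replicates.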